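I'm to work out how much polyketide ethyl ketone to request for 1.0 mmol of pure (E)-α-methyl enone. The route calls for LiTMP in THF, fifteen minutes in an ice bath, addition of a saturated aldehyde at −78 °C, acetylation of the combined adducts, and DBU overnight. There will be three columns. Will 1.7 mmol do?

At 60% overall it just would, but that arithmetic counts every intermediate isomer as future product. Isomers can each react with their own selectivity, so conditions that shift their proportions early can change what I collect at the end.

Here the ice bath may alter the enolate, and with it the aldol mixture. The explanation is unproven, but on limited precedent such ketones give around 25% Z when enolized above −30 °C. Even with the same overall yield, I'd have only about 0.75 mmol of E before separation losses.

So enolization temperature belongs in my estimate, because DBU won't dependably funnel everything to E. I'll use 2 equivalents of LiTMP for 30 minutes at −78 °C, allow 20 minutes at an internal −50 °C, and recool for the aldehyde. I'll request 2.0 mmol, enough to take a small portion through elimination and check its crude E/Z ratio first.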